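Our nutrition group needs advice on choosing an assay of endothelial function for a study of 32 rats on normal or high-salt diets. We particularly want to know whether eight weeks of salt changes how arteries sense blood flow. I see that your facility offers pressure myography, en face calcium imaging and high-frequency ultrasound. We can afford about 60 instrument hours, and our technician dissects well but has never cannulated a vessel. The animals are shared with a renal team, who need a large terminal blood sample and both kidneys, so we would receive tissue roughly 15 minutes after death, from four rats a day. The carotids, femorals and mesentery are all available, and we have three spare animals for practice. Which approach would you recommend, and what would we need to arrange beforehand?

I'd use en face calcium imaging of opened carotids, which tests flow sensing without cannulation. At 90 minutes per rat, you'd have 12 hours left for practice and repeats.

Load with 5 µM Cal-520 AM for 30 minutes at 37°C, apply roughly 1 to 10 dyn/cm², and finish with acetylcholine. Run two rats per diet daily, blinded, and analyse by rat.

Agree the terminal procedure with the renal team first, preferably CO2. Some pentobarbital formulations, such as Pentoject, can silence flow responses despite washing, hiding any diet effect while acetylcholine still works. Other products are uncertain, so establish the flow response on one spare killed with CO2, then test their exact procedure, including brand, bleeding and delay, on the other two. Have physiological saline ready at collection.

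Pressure myography is better for resistance artery dilation but needs weeks of training. Ultrasound suits repeated measurements in living rats, given a skilled operator.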